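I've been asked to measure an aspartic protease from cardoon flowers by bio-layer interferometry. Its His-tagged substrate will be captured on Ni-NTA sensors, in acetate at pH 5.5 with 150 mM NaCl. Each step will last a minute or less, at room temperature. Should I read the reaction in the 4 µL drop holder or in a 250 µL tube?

Most people would worry about evaporation, but my steps are well inside the five minutes or so that a drop allows.

What interests me is how much liquid receives whatever comes off the surface. With little dilution, released substances build up and act back on their source. Cultured breast cancer cells can lose their estradiol response in old medium, probably through factors they secrete themselves.

My sensor will probably shed uncut substrate, because acid weakens His-tag binding. A tube would let it escape, and I'd credit the enzyme with that loss. Here I want buildup, since tagged protein could reattach while cut fragments leave.

In high-salt buffer at this pH, drops essentially halt net leaching, probably for that reason. My buffer differs, so I'll choose drops and verify them. I'll wash for 60 seconds in a tube, then 30 seconds in a fresh 4 µL drop, and replace that with protease. Buffer-only drops should stay level for the full minute. If they fall, I'll change the capture chemistry.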